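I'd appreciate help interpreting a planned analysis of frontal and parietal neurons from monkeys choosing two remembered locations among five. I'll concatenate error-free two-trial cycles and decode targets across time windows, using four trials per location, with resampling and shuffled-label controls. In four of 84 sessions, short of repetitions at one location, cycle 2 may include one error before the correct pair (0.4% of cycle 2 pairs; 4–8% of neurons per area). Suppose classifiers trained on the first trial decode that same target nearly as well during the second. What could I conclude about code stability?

A classifier transfers across time only if the activity patterns that distinguish locations during training still distinguish them during testing. If the first target's representation had faded, or moved into an unrelated pattern once the monkey turned to its second choice, accuracy would fall toward the shuffled level. Nearly undiminished accuracy on held-out cycles argues against both.

The relaxed inclusion rule deserves a quick calculation, since activity after an error can differ from activity during smooth performance. To drive your result, those trials would have to supply a substantial, location-specific signal shared by both time periods. They make up only 0.4% of cycle 2 pairs and touch 4–8% of neurons, at just one of the five locations. Even if all four trials at that location were affected, that would be roughly 1–2% of the data entering the decoder, and it is probably much less. The remaining 92–96% of neurons are untouched. Such a small admixture might nudge accuracy, but it could not plausibly create near-complete transfer across locations, so you can keep those sessions.

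You could conclude that, in each area showing this result, the population code for the first target is largely stable across the two trials of a cycle. Individual firing rates may still change, but the location remains readable in substantially the same format while the monkey selects the other target.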